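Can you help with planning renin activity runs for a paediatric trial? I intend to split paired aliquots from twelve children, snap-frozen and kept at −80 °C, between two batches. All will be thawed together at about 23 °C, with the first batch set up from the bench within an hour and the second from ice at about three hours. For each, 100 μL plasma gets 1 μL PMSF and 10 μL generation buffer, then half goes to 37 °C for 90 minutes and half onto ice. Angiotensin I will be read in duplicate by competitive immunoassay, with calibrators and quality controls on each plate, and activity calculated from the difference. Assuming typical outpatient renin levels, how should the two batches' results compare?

Let's follow what differs between the batches, which is about two extra hours, spent on ice. First, we might worry about cryoactivation, because cold liquid plasma allows prorenin to become active, and prorenin is roughly ten times as abundant as renin. Converting a percent or two could therefore matter. However, appreciable activation in untreated plasma generally takes many hours to days, so we would expect little from this short hold. Snap-freezing and thawing at room temperature also limit earlier exposure.

Next, renin keeps making angiotensin I on the bench, and much more slowly on ice, while peptidases remove some. Whatever is present at setup enters both halves, so we subtract it. The wait would matter if it consumed substantial angiotensinogen or raised the blank enough to swamp the difference. At roughly a few ng/mL per hour, against a substrate reserve equivalent to roughly a thousand ng/mL or more, we lose well under one percent, and the blank stays modest.

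We should therefore expect the batches to agree within ordinary between-run variation, roughly 10 to 20 percent for individual pairs and worse at the lowest activities, with no meaningful systematic shift. We can proceed as planned.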